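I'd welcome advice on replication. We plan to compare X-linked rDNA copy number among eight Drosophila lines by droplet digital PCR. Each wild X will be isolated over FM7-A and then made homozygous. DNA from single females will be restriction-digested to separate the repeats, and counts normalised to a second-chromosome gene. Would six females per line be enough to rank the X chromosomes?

Tandem copies sharing a droplet would be the standard concern, but your digest deals with that.

I'd look instead at the assumption that a stock used in construction contributes nothing to the measurement. Its own peculiarities can persist and be read as your biology. In some cultured S2 sublines, for example, a probable shortage of a transport factor delays nuclear entry of clock proteins and mimics clock timing. Here, any rDNA left by the balancer would be credited to the wild X, and more replicates would only refine an inflated mean.

FM7-A is an X;4 translocation, with its rDNA and essential X tip on an unmarked fourth. Balancer males must carry that chromosome, and flies with normal X chromosomes tolerate one or two copies, so it can linger after Bar and Tubby are gone. How much it would shift your ranking is uncertain.

Isolate the chromosomes over FM7c instead. For any line already made, make a recessive fourth-chromosome marker homozygous, which should return X-tip dosage to two copies in females. Then run six females per clean line as a pilot, and set replication from their variance.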